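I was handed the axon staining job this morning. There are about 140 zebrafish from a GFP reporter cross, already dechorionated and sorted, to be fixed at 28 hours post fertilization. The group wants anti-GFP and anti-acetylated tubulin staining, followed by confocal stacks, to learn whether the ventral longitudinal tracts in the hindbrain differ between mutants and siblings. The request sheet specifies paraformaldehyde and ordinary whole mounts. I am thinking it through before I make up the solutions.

With this many fish and a ventral target, I should consider whether the brains must come out. From about three days onward, the eyes, jaw and gills get in the way, and I would fix in trichloroacetic acid and use collagenase to release the brains in bulk.

These embryos will be only 28 hours old. The jaw and gills have not developed, and the hindbrain is easy to image in place. I will follow the sheet, fixing in paraformaldehyde, staining the embryos whole and mounting them for the confocal.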